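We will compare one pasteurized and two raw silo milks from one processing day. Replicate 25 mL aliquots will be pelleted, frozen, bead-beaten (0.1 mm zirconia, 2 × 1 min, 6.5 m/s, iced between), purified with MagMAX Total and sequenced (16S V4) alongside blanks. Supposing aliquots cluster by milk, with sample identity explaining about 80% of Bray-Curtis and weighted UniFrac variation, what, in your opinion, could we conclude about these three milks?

Bacteria killed by pasteurization can still pellet and yield amplifiable DNA, so these profiles include both living and dead cells. That would matter for a claim about survivors, but it does not undermine a comparison of bacterial DNA composition. All aliquots share the same extraction, and the blanks will show whether reagent DNA contributes appreciably.

With negligible blanks, the conclusion is straightforward: these three milks have distinct, reproducible bacterial profiles, and differences between them clearly exceed aliquoting and processing variation. Agreement between the metrics indicates that the differences involve the abundances of phylogenetically distinct taxa. The finding describes these particular milks on that day, rather than a general effect of pasteurization.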